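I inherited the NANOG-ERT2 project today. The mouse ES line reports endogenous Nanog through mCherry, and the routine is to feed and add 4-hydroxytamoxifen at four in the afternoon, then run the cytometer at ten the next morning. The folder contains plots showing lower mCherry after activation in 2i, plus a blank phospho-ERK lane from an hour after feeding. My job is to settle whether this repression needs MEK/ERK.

Each mCherry value is the product of 18 hours of transcription and decay, whereas that blot captures one early moment. In 2i, pERK stays undetectable for roughly 4 hours, then reappears from about 8 because CHIR99021 raises it despite the PD0325901. This needs no NANOG activation. So these cells could have been signalling from midnight onward, and I can't read the plots as independence.

What I need most is serum/LIF with just 1 µM PD. That should keep pERK off overnight, and I expect the autorepression to go with it. Around that arm I'll put plain serum/LIF, 3 µM CHIR, both drugs, and our serum-free 2i. I must allow two passages of adaptation at minimum.

Not every lab sees the same behaviour, and those timings come from one background, so I'll measure ours. That means pERK and total ERK at 1, 4, 8, 12, 16 and 24 hours after feeding, with PD and 2i on one membrane. If bands reappear, I'll titrate PD at fixed CHIR, then CHIR at fixed PD, looking for lasting suppression.

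The media shift baseline Nanog, so each needs its own vehicle control. I'll keep the 18-hour readout, take background-subtracted medians from at least three biological replicates, and score 1 − (induced/uninduced).

Could I lose repression for a dull reason? Poor induction or a largely Nanog-low culture would do it, so I'll check both in each medium.

If repression is absent under steady suppression yet present wherever pERK recovers, I'll call it dependent and seek confirmation with 2 µM SU5402, leaving CHIR out. I can call it independent only if it survives with pERK demonstrably off throughout.

Blaming the 2i response on leftover ERK would still be an inference. My last experiment will keep CHIR, add enough PD or ERK inhibitor to block the late activity, and ask whether mCherry still drops.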